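Can one correction curve serve every ant in a colony? Bite force depends on jaw angle, so researchers adjust for angle before relating force to body mass. Yet the strongest angle probably changes with size, and a shared curve can lower a slope that ought to rise. Treating a varying thing as uniform transfers the mistake to the result.

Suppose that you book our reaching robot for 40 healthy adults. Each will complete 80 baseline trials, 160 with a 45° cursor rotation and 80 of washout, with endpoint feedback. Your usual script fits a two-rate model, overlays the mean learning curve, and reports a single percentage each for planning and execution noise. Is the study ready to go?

A single percentage treats all trials alike, just as the shared curve treats all ants alike. What varies here is the fast learning state, whose noise appears to increase with its magnitude. Ignore this and execution variance can come out about half as large again, with fast planning variance several times too small. Your overlay will still look convincing.

The ant problem calls for extra measurements at different jaw openings, but your schedule already takes the fast state through a wide range, so only the script needs changing. Give the fast state, x_f, a planning variance of s² + κ²x_f², and fit each participant by Kalman-filter likelihood. Compare this with constant noise and with error-dependent execution noise.

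AIC margins tend to be slim, so we also ask you to subtract the noise-free trajectories and plot group-average lag-one autocovariance in 21-trial windows beside each model's simulations. Planning noise pushes it up after rotation onset, while execution noise pulls it down. If scaling wins, replace the percentages with the fitted noise parameters and trial-averaged fast planning variance.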